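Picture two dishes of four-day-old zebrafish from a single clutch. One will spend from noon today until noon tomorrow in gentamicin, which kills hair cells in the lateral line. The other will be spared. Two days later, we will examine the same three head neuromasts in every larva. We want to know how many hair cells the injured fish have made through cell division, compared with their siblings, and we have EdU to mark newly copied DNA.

When does regeneration begin? It is tempting to say tomorrow at noon, and to add the EdU then. But hair cells will be dying this afternoon. Count forward 12 to 21 hours, the usual delay to peak proliferation, and you reach tomorrow morning, with the fish still in the drug. By noon, many precursors have probably finished copying their DNA. Label from then on, and your injured fish may regrow their hair cells yet show no more EdU than their normally growing siblings.

So the label goes in today. One dish gets 200 µM gentamicin with 500 µM EdU, and the other gets just EdU. Tomorrow, rinse both, fix a sample to count survivors, and leave the remainder in plain medium for 48 hours. Then stain for EdU and otoferlin, count cells carrying both, and average within each fish. Check that injury has raised that count.

Direct evidence for the missed signal is scant, and some division may well continue after washout. You can test that with another pair of dishes, labeled only during recovery.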